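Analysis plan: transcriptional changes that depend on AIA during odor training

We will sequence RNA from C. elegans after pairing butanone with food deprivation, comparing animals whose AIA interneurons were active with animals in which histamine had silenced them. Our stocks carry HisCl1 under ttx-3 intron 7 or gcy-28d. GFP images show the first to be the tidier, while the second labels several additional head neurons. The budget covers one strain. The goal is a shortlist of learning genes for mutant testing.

Behavior will decide which strain is sequenced. Silencing with a narrow AIA driver can leave aversive learning intact, probably through compensation, so choosing the tidier strain could mean comparing two groups that both learned.

1. Condition both strains for 90 minutes without food, crossing 0 or 1 mM butanone with 0 or 10 mM histamine. Wash three times and measure chemotaxis without histamine.
2. Test the odor-by-histamine interaction by two-way ANOVA, requiring normal drug-free learning and normal attraction after histamine alone.
3. If only gcy-28d blocks learning, retain it and remove its channel from AIA. Inject equal concentrations of sense and antisense HisCl1 plasmids driven by the long ins-1 promoter. Recovery of learning on histamine is our main criterion for proceeding.
4. Check for RNA spread by targeting GFP with that promoter, recognizing that knockdown in faintly labeled ASI could go unseen.

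We will then sequence the broad strain under all four conditions. Hits will be described as depending on a circuit that includes AIA, since some may reflect the other silenced cells.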